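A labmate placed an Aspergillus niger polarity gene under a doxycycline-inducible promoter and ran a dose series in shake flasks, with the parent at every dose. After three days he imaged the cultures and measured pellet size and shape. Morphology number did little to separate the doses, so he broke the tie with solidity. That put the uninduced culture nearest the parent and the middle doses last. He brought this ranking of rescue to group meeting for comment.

His ranking may be backwards. Uniformly stunted hyphae give a pellet a smooth outline and high solidity. As normal growth resumes here and there, projecting hyphae enlarge the convex hull and solidity drops, even while the pellet grows larger and rounder. The same process could explain his tie, since morphology number behaves like (solidity/aspect ratio)^1.5 and is unchanged when both fall by a tenth.

He should redo the analysis with separate dose plots for diameter, area, aspect ratio and solidity. He also needs the pelleted percentage, which is 100 × pellet area / total fungal area. The best dose is the one leaving the smallest gaps from the matched parent in diameter, aspect ratio and pelleted percentage. Intervals should come from replicate flasks, and any disagreement among those three belongs in the report.

Above all, he should put the middle doses under the microscope. Patchy regrowth has only visual support, from work on one gene, so he must distinguish it from broken edges or poor segmentation. Solidity belongs in the ranking only if the images show it following recovery.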